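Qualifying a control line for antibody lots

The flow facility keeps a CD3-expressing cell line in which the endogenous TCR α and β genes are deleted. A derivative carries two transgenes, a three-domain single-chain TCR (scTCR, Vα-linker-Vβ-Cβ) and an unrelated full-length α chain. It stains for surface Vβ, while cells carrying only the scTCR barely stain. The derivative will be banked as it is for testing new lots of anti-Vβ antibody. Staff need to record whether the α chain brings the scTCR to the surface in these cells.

Rescue by a lone α chain misleads when it is used to predict mispairing in T cells, where full-length β and a supplied Cα compete for the partners. Here the cells tested are the cells that will be used, and they contain neither competitor. The direct comparison answers the question.

1. Grow the untransduced line, the scTCR-only line and the derivative under the same conditions. Harvest them in active growth, because culture condition can affect surface receptor levels.

2. Confirm comparable scTCR expression in the two transduced lines, using the vector marker or transcript level. This rules out a missing or silent transgene as the reason for weak staining.

3. Stain equal numbers of intact cells with a viability dye and a titrated, previously qualified anti-Vβ lot. Do not permeabilize them, since receptor retained inside the cell would then contribute.

4. Stain a parallel aliquot for CD3. With no full-length β present, ordinary αβ receptors cannot form, so surface CD3 supports assembly of the scTCR complex.

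5. Acquire live single cells at fixed settings. Subtract the median Vβ fluorescence of the scTCR-only line from that of the derivative. The difference is the surface signal attributable to adding α.

6. Repeat on separate culture days. If the difference clearly exceeds the variation between runs, record that the α chain supports surface expression of the scTCR in this line. Which Vα sits beside Vβ need not be resolved, because antigen recognition plays no part in the line's use.

7. Freeze the bank, thaw one vial and repeat the stain. This checks that the signal survives storage and provides the reference value.

8. Test each incoming antibody lot beside the current lot on the same thawed cells, with the untransduced line as the negative. Running them together separates a change in the reagent from drift in the cells or instrument.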